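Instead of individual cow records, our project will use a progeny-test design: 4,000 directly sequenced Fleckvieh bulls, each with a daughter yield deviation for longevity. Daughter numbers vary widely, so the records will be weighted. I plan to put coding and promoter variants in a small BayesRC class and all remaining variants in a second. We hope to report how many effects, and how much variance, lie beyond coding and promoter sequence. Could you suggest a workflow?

Build the workflow around simulated bull records for which you know the answer. BayesRC can assign effects to the large class in simulated cattle traits even when every causal variant is in the small one. There may be a couple of hundred or several thousand, mostly tiny. Using daughter averages leaves you with the same small class set against a large remainder, so a literal reading could describe a polygenic background that isn't there.

1. Fit the real records. Make a table of mean counts per class and component, and note each class's variance and its non-zero effects per SNP. The rates can pick out the enriched class, although the true contrast may be greater.

2. Create several traits on the 4,000 bulls' own sequences, with causal variants drawn exclusively from the coding and promoter class. Range over the numbers and sizes of effects you consider credible for longevity.

3. Give the simulated records the same information content as the real ones. Take most care here, because a daughter average has a different reliability from a single cow's record. With records on the breeding value scale, add noise to each bull's genetic value with variance equal to the genetic variance times (1 − r)/r, where r is the reliability from his daughters.

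4. Analyse these records with the same weights, classes, priors and chain settings. Compare both the outside counts and the outside variance with your real fit.

5. Rerun with a stepwise increase in the share of causal variants placed in the remainder. Include in the paper every scenario whose counts agree with yours.

Where the real outside counts are far above those from step 4, report the excess as possible signal beyond coding and promoter sequence. Where they are alike, publish the two side by side and say that they establish neither an outside contribution nor its absence.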